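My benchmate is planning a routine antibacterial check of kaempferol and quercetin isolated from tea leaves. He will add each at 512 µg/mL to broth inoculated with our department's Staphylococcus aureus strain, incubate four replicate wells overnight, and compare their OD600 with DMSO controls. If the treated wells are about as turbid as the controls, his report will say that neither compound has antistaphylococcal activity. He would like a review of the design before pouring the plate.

The replication and solvent control are sound, but the conclusion reaches beyond the one dose tested. In S. aureus broth assays, kaempferol and quercetin prevent growth over a short stretch of concentrations, with cultures becoming turbid again at two to four times the minimum inhibitory concentration (MIC). Growth at 512 µg/mL is therefore compatible with activity further down. Outcomes vary from lab to lab, so he should check the departmental strain's response across the whole range.

The essential revision is to test 8, 16, 32, 64, 128, 256 and 512 µg/mL in triplicate. He should start from 10.24 mg/mL stocks and do the serial halving in DMSO. Each well receives 10 µL and is made up to 200 µL with Mueller-Hinton broth carrying about 5 × 10^5 CFU/mL, which holds DMSO at 5%. Both compounds need all seven levels, because a range trimmed to suit kaempferol could miss quercetin, which can require around 300 µg/mL.

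Alongside his solvent controls, he needs plain growth controls and a blank containing compound without bacteria for each dose. Otherwise, color and undissolved flavonol will be counted as cells.

After 20–24 hours at 37 °C, he should read OD600 across the entire plate and subtract the corresponding blanks. Should stronger doses inhibit less than weaker ones, he should confirm this by counting colonies or by following replicated, blank-corrected cultures hourly for 24 hours. The cause of the reversal is unsettled, so his report should offer precipitation only as a possibility.

A negative result is still possible, as kaempferol fails to stop some clinical isolates anywhere in this range. I recommend proceeding with the expanded plate and reporting each compound's lowest growth-preventing dose, plus any higher doses that allow growth. Where all wells grow, he should write "MIC > 512 µg/mL, tested over 8–512 µg/mL."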